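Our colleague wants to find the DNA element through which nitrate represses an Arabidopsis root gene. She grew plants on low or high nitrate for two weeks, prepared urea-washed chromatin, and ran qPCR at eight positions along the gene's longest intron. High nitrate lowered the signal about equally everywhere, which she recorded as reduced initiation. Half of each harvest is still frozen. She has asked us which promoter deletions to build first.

Most people would start trimming the promoter, but the flat ratio does not yet justify that. Washed chromatin may retain excised introns. If these are degraded slowly from the 5' end, their 3'-weighted signal can cancel the nascent gradient, so faster splicing also lowers every amplicon equally. Promoter reporters could then miss the response.

She should first tile total RNA from the frozen tissue, calibrating the amplicons against genomic DNA, and inspect the low-nitrate control. If that profile rises toward the 3' end, lariat degradation is slower than elongation, and a rising high/low ratio suggests faster splicing. If it declines, the same rising ratio suggests slower splicing.

Next she should fit both fractions' ratios using S(x) = F[(L − x)/v + 1/ks + fx/kd]. Here x is position, L intron length, F initiation rate, v elongation speed, ks processing rate and kd lariat degradation speed. The retained fraction f is 1 for total RNA and fitted for chromatin. She should constrain v by polymerase profiling and test slower lariat degradation as an alternative. We would build deletions if reduced F survives that fit.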